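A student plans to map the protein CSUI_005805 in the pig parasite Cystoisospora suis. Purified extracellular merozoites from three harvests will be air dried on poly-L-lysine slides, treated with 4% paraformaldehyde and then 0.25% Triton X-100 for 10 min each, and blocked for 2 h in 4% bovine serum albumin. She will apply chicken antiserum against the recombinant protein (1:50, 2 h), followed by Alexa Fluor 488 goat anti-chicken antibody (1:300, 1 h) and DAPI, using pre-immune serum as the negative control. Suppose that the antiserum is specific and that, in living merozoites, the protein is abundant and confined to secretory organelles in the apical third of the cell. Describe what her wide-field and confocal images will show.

My first question is whether the prepared merozoite still resembles the living one. Drying flattens cells and damages membranes, and Triton could extract poorly fixed protein. To change the picture, though, most of an abundant antigen would have to move or become masked. Apicomplexan secretory organelles are compact, protein-dense structures that routinely retain their apical staining in dried preparations. Here, crosslinking precedes the detergent, permeabilization gives access to the organelles, and a polyclonal serum recognizes several epitopes. I would expect some blurring at worst.

Next I ask whether the pre-immune control really matches. Immunization can raise total IgY, so background at 1:50 need not cancel exactly, and chickens exposed to Eimeria can carry antibodies that react with related parasites. But the antiserum is specific by assumption, and a modest difference in background would not rival an abundant, concentrated target.

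So I expect her wide-field images to show crescent-shaped merozoites with a bright green cap or patch in the apical third, ahead of the DAPI-stained nucleus, and little signal elsewhere. Confocal sections should sharpen this into internal puncta or short streaks, without a continuous surface outline, although individual micronemes would be too small to resolve. Pre-immune slides should show nuclei with only faint green background. The images should reflect the true apical location, while naming the organelle would require a co-marker.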